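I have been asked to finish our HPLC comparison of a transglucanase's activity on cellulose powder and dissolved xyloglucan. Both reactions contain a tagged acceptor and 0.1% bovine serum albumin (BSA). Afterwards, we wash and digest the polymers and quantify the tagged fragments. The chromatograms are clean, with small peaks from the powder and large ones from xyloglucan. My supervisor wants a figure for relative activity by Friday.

Most people would start by dividing peak areas. But the powder may trap enzyme at this BSA level, depressing its product whatever detector I use. Roughly 3% could relieve that while barely affecting xyloglucan.

I will run both donors across 0–10% BSA. To test trapping at each dose, I will hold enzyme on moist powder overnight without acceptor, elute for six hours, and divide the eluate's activity on xyloglucan by that of a matched powder-free sample. Increasing recovery would support trapping. Friday's figure will use, and state, the lowest dose that nearly maximises activity on powder.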